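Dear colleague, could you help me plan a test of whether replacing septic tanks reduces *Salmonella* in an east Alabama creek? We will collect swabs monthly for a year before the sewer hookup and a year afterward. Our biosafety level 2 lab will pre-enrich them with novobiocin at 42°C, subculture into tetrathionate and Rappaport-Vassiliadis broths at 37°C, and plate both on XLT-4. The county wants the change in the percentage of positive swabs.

First, streak the pre-enrichment itself onto XLT-4, so that no swab is called negative on broths alone. In southeastern US creek swabs handled like yours, both broths miss some *Salmonella*, and you can lose a fifth of positives or more. Their recovery also shifts seasonally, which could distort your comparison.

Streak on transfer day, incubate at 37°C for 24–48 hours, and confirm purified suspect colonies by antiserum agglutination. Count a confirmed isolate from any route. Use identical routes in both years, and calculate the change across matching months.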